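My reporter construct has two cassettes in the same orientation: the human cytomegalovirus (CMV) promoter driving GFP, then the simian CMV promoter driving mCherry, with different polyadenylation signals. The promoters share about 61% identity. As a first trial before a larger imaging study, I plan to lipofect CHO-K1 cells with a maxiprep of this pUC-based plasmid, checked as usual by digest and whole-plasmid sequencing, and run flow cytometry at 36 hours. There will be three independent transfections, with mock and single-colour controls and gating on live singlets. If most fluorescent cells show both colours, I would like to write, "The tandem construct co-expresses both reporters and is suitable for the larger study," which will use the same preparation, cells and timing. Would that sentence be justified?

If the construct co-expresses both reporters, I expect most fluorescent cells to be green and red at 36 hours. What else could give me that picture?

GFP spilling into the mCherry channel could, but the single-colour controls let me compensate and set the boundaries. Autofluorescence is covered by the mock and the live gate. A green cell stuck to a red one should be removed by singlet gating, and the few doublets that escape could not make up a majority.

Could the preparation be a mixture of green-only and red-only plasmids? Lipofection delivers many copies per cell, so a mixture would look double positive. The promoters are related and point the same way, so an exchange between them would remove GFP and leave a red-only plasmid. I cannot judge that risk from 61% identity, because an average can conceal well-conserved stretches. What I can judge is whether deleted copies could be common in my experiment. Any that took over during bacterial growth would show in the digest and whole-plasmid sequence of this very maxiprep. Once inside CHO-K1 cells, a pUC plasmid does not replicate, so a deletion arising there has no way to outgrow the intact form. Losing GFP would also push cells towards red alone, which works against the result I am looking for.

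That leaves whether the trial speaks for the larger study. Each cell receives many copies, so I will not learn whether every molecule runs both cassettes, but I only need transfected cells to show both colours. I am measuring that directly, with the preparation, cells and timing I will use later, and three independent transfections will tell me whether it repeats.

I will run the trial as planned. If most fluorescent cells are both green and red, my sentence is justified.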